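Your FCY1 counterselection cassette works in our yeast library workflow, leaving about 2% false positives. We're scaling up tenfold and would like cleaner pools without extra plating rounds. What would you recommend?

I'd add a second, independent counterselectable marker and select against both on the same plate. URA3 with 5-FOA is the usual choice if your host is ura3. Most escapes are probably cells with an inactivated FCY1, and requiring two separate failures should make them much rarer.

Before rebuilding, take about 20 false positives, retest them on 5-FC, and amplify and sequence the cassette. The result tells you which fix you need:

1. If FCY1 is mutated, add URA3 beside it so that your intended event removes both. Use separate promoters and terminators, and avoid repeats that could delete the pair together. If URA3 is unavailable, a recoded second FCY1 copy does a similar job.

2. If the cassette is intact and the cells die on retesting, the selection is leaky. Plate more thinly and titrate fresh 5-FC in defined medium without cytosine, choosing the lowest dose that clears the cassette-bearing control.

3. If the cassette is intact but resistance persists, suspect host mutations in FCY2 or FUR1. The URA3 route helps here, whereas a second FCY1 does not.

4. If the cassette has gone without the intended insert, another marker won't help. Remove flanking repeats, or improve donor amount and homology.

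For the double selection, start with 1 g/L 5-FOA, about 50 mg/L uracil and acidic defined medium, around pH 4. Retitrate 5-FC in that medium, since uracil can blunt its toxicity. Pilot at your present scale, measuring recovery of true positives as well as background.

When scaling up, increase plate area tenfold too, because FCY1 cells release 5-FU that can kill the neighbors you want. Start from several independent, verified colonies to limit jackpots, and keep selection for the cassette until the replacement step. Afterwards, allow several generations without drug for the enzymes to dilute out.

If your readout is sequencing and the escapes can be filtered out, accepting 2% may be cheaper than rebuilding.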